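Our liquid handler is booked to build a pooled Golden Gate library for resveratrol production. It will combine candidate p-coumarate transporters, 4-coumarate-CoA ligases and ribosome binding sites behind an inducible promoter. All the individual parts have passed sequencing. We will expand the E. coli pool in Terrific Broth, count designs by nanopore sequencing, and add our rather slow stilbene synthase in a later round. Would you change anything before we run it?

Yes, move the stilbene synthase into the destination vector first. Even uninduced cells make some transporter and ligase, and rich broth may contain aromatic acids they accept. With nothing consuming the thioester, CoA could become trapped. Your pool could then lose its best combinations while weak or broken ones take over.

The synthase releases CoA and uses malonyl-CoA, which the host supplies. Its slowness may not matter, because it only has to match a trace flux. That benefit can outweigh the extra plasmid length.

1. Verify the synthase vector, making sure the gene will be expressed whenever the other two are.
2. Assemble the library directly into it.
3. Count intact designs before transformation and after expansion, watching for losses among strongly expressed combinations.
4. Assay thioester formation in your chosen clones. Check uptake by comparing growth with transporter-free controls across coumarate concentrations, with and without inducer.

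This precaution rests on qualitative experience with benzoate and is untested for coumarate. You can check it by comparing recovery of a small synthase-free pool in defined and rich media.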